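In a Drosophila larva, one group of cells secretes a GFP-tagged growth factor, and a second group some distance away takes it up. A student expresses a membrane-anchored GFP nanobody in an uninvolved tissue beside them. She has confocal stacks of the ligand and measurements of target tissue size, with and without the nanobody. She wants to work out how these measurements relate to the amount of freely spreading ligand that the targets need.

Suppose ligand is produced at rate P and cleared with rate constant k. Bystander capture adds a constant c, so steady supply falls from P/k to P/(k + c), leaving the fraction k/(k + c). A compatible tag does not ensure that c exceeds zero, so normal growth alone proves nothing. Look for ligand accumulating on the bystander. If none appears, try expressing the ligand-binding receptor isoform there, as works for worm EGL-17, and recheck in flies. Finite c always leaves some ligand, so expect incomplete defects and measure depletion in targets matched for stage and distance.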